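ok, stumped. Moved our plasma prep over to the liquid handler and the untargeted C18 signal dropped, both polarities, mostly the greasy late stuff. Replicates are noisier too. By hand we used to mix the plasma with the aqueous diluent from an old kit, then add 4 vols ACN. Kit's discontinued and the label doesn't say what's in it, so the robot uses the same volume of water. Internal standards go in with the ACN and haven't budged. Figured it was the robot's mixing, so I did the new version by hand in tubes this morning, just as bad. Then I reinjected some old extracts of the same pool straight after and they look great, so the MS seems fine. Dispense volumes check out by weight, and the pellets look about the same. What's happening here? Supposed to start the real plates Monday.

The diluent was probably an acid that released metabolites from protein, and water doesn't. Greasy compounds ride on albumin, and if they're still bound when the ACN hits, a variable share can go down with the pellet. Your internal standards arrive in the ACN and never get to bind, so they look fine. Your manual test and old extracts largely clear the robot and the MS.

Acid is still a guess, and it could have been some organic solvent or a denaturant. If there's a drop left, put it on pH paper. Also look up the kit's safety data sheet and ask the vendor, who may at least tell you what type of reagent it was.

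The likely fix is to bring the plasma/diluent mix to 1% formic acid before the ACN. Use 2% acid for equal volumes, or 5% for one part diluent to four of plasma. Less falls short, and acid in the finished extract or mobile phase won't bring the signal back.

Today, run five replicates of your pool with each of these diluents at the usual volume: water, that formic acid, the same acid in 20% isopropanol, and the old diluent if you have any. Mix for 30 seconds and keep cold, with the same short wait for each before adding the ACN. Add one more set using water followed by 1:1 methanol/ACN, which often recovers bound compounds better and spares acid-labile ones. Run them alongside the old extracts and a blank for each condition, and pick on late peak areas and CVs in both polarities, checking that the early peaks haven't suffered. With acid, expect more signal in both, but tighter replicates mainly in positive mode.

For direct confirmation, re-extract a pellet from each of the water and best new preps with methanol. The water pellet should give back more of the missing compounds. If none of the options gets close, try four volumes of isopropanol as the precipitant, though it brings more phospholipid and needs a stronger column wash.

Before Monday, run the winner on the robot with the pool scattered across one plate, pre-wetting the tips for organic solvent. Aim for median CVs under about 15 to 20%, and delay the real plates if you miss that badly. Use that one prep for the whole study, blanks and QCs included. From now on, equilibrate a couple of hydrophobic labelled standards with the plasma before adding diluent, so they can reveal this kind of loss.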